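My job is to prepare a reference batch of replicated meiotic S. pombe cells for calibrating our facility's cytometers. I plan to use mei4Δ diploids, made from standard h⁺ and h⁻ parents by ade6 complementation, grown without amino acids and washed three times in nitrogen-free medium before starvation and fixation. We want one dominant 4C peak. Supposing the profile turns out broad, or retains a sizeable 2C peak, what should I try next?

Leftover nitrogen is the first thing anyone would blame, but three washes and a medium without amino acids make that unlikely.

I notice that I would be asking for uniform behaviour from cells selected on a different trait from the one that permits that behaviour. If the permitting trait varies, the culture contains several populations, and stronger or longer induction cannot recruit those that lack the means to respond.

My plates would require both ade6 alleles, whereas entry into meiosis requires both mating types. Diploids of this kind include cells expressing just one type, which should stay at 2C, and cells that mate, which would add to the upper peaks. Continued switching at mat1 is the probable explanation, though it isn't proven. I could lose weeks adjusting starvation times, or issue a standard whose extra peaks users would blame on their instruments.

So my next move would be to change the parents. I would build prototrophic mat1-P and mat1-M strains, both with H1Δ17 to prevent switching, link natMX to one allele and hphMX to the other, and delete mei4 in both with a third marker. After a day's mating on malt extract, I would select on both antibiotics and use fresh colonies. That should give a more uniform population, though not necessarily a tightly synchronous one, so I would choose the harvest time from a pilot with these double-resistant diploids.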